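On hearing that a nick in yeast DNA can add copies to a neighbouring run of repeated genes, you might conclude that strong nicks on both sides would add the most. Yet a strong nick with a weaker partner can do better, possibly because simultaneous breaks obstruct the repair that adds copies.

Microscopists meet the same shape of curve when enlarging cells inside a swelling gel. A few minutes of chemical anchoring with methacrolein lets compact structures called centrioles expand well. Hours of it leave them too small, probably from excessive fixation.

No single mechanism links these cases. In each, though, something indispensable becomes counterproductive in quantity.

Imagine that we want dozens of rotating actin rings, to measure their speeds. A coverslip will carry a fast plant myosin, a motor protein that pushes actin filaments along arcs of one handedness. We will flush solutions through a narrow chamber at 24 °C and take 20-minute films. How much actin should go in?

Rings need collisions, much as copying needs nicks and expansion needs anchors, so packing the surface sounds sensible. But the filaments start out travelling in streams along the direction of flushing, and rings close only when they veer away. Crowding apparently makes that escape harder. A packed chamber could show parallel traffic for the whole film, with no rotation to measure.

The best known loading is moderate, about 15 filaments per square micrometre, close to where filaments first move collectively. Rings then mature in some ten minutes. They grow rarer and slower to appear well before the glass is covered, although the exact optimum is uncertain. Start with 2.4 µM unlabelled filamentous actin and a trace of fluorescent filaments. Let them bind without ATP, the motor's fuel, then rinse and add ATP. Measure rings after ten minutes, and if streams still dominate, check the rinse and use less actin.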